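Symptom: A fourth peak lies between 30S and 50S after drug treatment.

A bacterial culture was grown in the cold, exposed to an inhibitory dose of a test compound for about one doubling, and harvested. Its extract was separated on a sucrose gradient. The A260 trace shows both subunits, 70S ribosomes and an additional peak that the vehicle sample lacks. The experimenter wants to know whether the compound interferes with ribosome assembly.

Possible causes: The peak may contain stalled precursors, particles left by inhibited translation, or products of cell damage. Comparing with vehicle alone cannot separate these, because even drugs with no ribosomal target can alter the trace. In E. coli at 15°C, about one doubling in vancomycin at twice the minimum inhibitory concentration (MIC) can add a ~40S particle, overlapping real large-subunit precursors. Lysis is an unconfirmed explanation. Support for the effect is limited, so test it under your own conditions.

Remedy: Repeat the experiment as a time course. Steps 2, 5 and 6 carry the most weight.

1. Determine MICs and doubling time at your growth temperature. Include vehicle, a translation inhibitor and a cell-wall inhibitor at each harvest, without presuming that the last will look normal.
2. Give [14C]-uridine together with the drug. Record radioactivity and A260 at roughly 1%, 15% and 100% of a doubling. An assembly block should trap new RNA promptly, whereas a peak that only arrives late may reflect injury.
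3. Monitor turbidity and released RNA. Fall back on earlier samples once lysis starts or the cell-wall control gains a peak.
4. Calculate immature/total for each rRNA by 5′ primer extension, and use absolute 16S and 23S amounts to identify the subunit. Compare equivalent vehicle fractions, since a healthy 30S peak can be over a third unprocessed.
5. Run mass spectrometry with 15N-labeled ribosomes as the reference. Seek bound assembly factors such as RbfA and DeaD, because missing late proteins could equally mean degradation.
6. Remove the drug and add a 1000-fold excess of unlabeled uridine. Productive precursors pass their label into mature particles, taking up to three hours at 15°C. A vehicle chase accounts for roughly 30 minutes of residual incorporation.
7. Before describing the action as direct, verify that bulk translation, cell-free translation and ribosomal protein synthesis are preserved above the MIC.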